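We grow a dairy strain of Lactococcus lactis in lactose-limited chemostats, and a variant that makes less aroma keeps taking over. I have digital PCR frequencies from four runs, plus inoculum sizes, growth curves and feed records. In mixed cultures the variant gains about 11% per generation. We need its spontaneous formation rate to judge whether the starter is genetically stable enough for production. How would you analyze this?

What stands out is an advantage near 0.1 in a chemostat. Under those conditions, a routine Wright–Fisher analysis can get fitness right while making a strain look three to five times less stable than it is. The fitted rate soaks up errors in takeover timing, so neither a good fit nor your mixed cultures would warn you.

First, use your records to simulate lactose inflow, consumption and outflow, with growth at rS/(S + k), where r is each genotype's maximum growth rate, S is lactose concentration and k is the half-saturation constant. Include the starter, the variant and other adaptive mutants. Draw Poisson births, losses and mutations from inoculation onward, matching your sampling clock.

Next, train a neural posterior estimator on at least 10,000 simulations spanning broad log-uniform priors. Estimate the rate and advantage for each run, and see whether assumptions about the other mutants change them.

Finally, fit both models to simulated runs with known rates, since the size of the bias is unestablished for your bacterium. Base your decision on the chemostat estimate, remembering that it is an inference without direct confirmation.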